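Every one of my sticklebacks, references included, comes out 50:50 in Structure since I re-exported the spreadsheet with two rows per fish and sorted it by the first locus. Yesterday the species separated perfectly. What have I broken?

The sort has almost certainly separated each fish's two rows. Structure treats consecutive rows as one individual and doesn't use the labels to reunite them, so it is now reading artificial fish made from halves of different animals, references included.

Open the input file and look down the ID column, where each ID should appear twice in succession. If it doesn't, re-export from the original without sorting, or sort the whole table by fish ID. The order of the two rows within a fish doesn't matter for unphased data. Then compare three or four fish with their original genotypes. If you sorted only some columns, the IDs and alleles have come apart, and you'll need yesterday's file or a fresh export of the allele calls.

If the pairs are intact, check whether the settings still describe yesterday's layout. ONEROWPERIND should be 0 (the single-line box unticked), NUMINDS should count fish rather than rows, and each locus should occupy one column. Confirm that the label columns, population columns and missing-data code match too, which is easiest in a new project.

A quick run of just the references at K = 2, with 10,000 burn-in steps and 20,000 iterations, should show the clean split again before you rerun everything.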